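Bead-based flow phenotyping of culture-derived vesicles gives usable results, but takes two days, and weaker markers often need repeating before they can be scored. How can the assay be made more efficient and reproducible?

I'd first increase the amount of vesicle material per bead, since weak markers usually need repeating because their signal sits too close to background. Concentrate the medium 10 to 20-fold on a 100 kDa filter and use fewer beads, around 3,000 to 6,000 per test for a single capture bead type. Titrate input once against your weakest marker, then keep it fixed.

To save time, start capture late in the afternoon, shake overnight, and stain for an hour the next morning with directly conjugated antibodies. Washing in a 96-well magnetic or filter plate should have you finished by lunchtime. A two to four hour capture can work for abundant markers, but compare it with overnight before using it for weak ones. If you coat your own beads, prepare a large batch in advance.

Put weak markers on PE or APC, titrate the antibodies and spin out aggregates. If more input doesn't help, try capturing with the weak marker's antibody and detecting with pooled CD9, CD63 and CD81 antibodies. Test each antibody on blocked, vesicle-free beads. If these blanks are bright, reduce antibody and add a wash. If background persists on latex, try staining and washing the vesicles before coupling.

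Run duplicates with an isotype control, identically processed unconditioned medium and a single-use aliquot of a reference prep. With either staining order, include equal amounts of identically processed vesicles from cells lacking the marker, since antibodies can stick to vesicles and read above isotype and blanks without their antigen. Score median fluorescence against a preset cutoff, such as three standard deviations above replicate negative preps stained with the same antibody, and repeat only when controls fail or duplicates disagree.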